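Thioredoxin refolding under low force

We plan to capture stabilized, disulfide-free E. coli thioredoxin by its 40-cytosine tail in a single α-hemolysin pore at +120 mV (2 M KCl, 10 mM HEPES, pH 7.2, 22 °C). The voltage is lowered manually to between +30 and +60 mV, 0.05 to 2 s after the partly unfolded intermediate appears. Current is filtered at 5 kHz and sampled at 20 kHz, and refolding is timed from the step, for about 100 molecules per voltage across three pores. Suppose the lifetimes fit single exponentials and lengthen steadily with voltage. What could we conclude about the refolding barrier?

Let's follow one molecule. At +120 mV, the field pulls its DNA tail through the pore and unravels the adjoining stretch of protein, leaving the remainder folded at the entrance. It waits there for 0.05 to 2 s. Then we weaken the pull, and the threaded segment can draw back and refold against the remaining load.

Is it still the same intermediate after that wait? Some molecules will finish unfolding and pass through, but we see the pore open and lose those events before timing begins. The survivors have no disulfide to rearrange, and if they settled into states with substantially different refolding rates, we would expect mixed kinetics. Single exponentials argue against that, and we can compare short and long waits in the same records.

Next comes the step, whose capacitive transient hides events for longer than the roughly 0.1 ms filter response. This matters if refolding is about as fast as the settling time. However, an exponential keeps its time constant when we miss its beginning, so we can fit from the end of the blind interval. Well-resolved lifetimes that lengthen steadily are unlikely to come from switching.

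Finally, our molecule might escape instead of refolding. Escape gives the open-pore current, whereas refolding restores the blockade of the folded, tethered protein, so we can distinguish them and treat escapes as censored observations.

We can conclude that refolding of this intermediate behaves as a crossing of one dominant barrier, which rises as the opposing voltage increases. Assuming a constant prefactor, the rise between two voltages is RT times the natural logarithm of the lifetime ratio, or about 5.6 kJ/mol per tenfold slowing. This describes the threaded segment refolding at the pore. An absolute barrier height would need the prefactor, and a distance to the transition state would need a voltage-to-force calibration.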